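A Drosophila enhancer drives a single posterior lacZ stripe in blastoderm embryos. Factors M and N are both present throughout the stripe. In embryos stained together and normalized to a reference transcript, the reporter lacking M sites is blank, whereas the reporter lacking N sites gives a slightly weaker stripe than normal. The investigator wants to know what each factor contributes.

Such patterns arise when both factors activate, but also when M prevents N from repressing.

Question 1. How could removing a repressor's sites fail to raise expression?

Answer. If M already blocks N, there is little repression to relieve.

Question 2. Which experiment must precede assigning either role?

Answer. Mutate both site sets in one reporter and compare it with the blank M-site mutant.

Question 3. How should the outcome be read?

Answer. A restored stripe indicates that N sites repress and M sites counter them. Continued silence leaves M a plausible activator, though it might oppose an untested repressor.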